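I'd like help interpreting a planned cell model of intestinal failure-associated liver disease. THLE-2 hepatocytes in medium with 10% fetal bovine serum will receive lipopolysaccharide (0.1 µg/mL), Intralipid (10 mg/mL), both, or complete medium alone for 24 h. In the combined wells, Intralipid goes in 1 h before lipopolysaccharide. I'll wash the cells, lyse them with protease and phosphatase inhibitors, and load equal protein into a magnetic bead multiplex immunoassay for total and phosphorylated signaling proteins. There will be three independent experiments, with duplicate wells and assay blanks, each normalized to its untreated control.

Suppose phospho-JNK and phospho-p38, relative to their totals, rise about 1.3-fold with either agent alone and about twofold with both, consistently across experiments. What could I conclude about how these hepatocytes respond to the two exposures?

I'll start with what reaches the cells. Serum supplies the binding protein and soluble CD14 that deliver lipopolysaccharide, while the Intralipid already in the well could capture some of it. That would weaken the combined response, though, so it wouldn't explain the larger signal. Some triglyceride will become free fatty acids and enter the cells, which is part of the exposure being modeled.

Could I be seeing dying cells, given that injury activates both kinases? Death would have to be substantial among the cells still attached, since floating ones leave with the wash. A dose of 0.1 µg/mL lipopolysaccharide is modest, and 10 mg/mL Intralipid is about 1% lipid, mostly unsaturated triglyceride, in protective serum. I wouldn't expect much killing in 24 hours, and a parallel viability reading would confirm that for the combination.

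Next I follow the kinases into the lysate, where the inhibitors preserve their phosphorylation. Lipid that survives washing could inflate the protein assay and cause underloading, but phosphorylated and total kinase would fall together, so the error largely cancels. The final ratio therefore should reflect the cells' state at harvest, although any early peak will have passed.

I would conclude that each exposure modestly increases JNK and p38 phosphorylation at 24 hours, and that lipid followed by lipopolysaccharide activates these stress pathways more than either alone. Two 1.3-fold effects predict 1.6-fold if they add and about 1.7-fold if they multiply. Twofold is only a little higher, so it hints at sensitization, but I would claim synergy only if an interaction test supported it. The result supports the exposures jointly increasing stress signaling in THLE-2 cells, without yet showing that this signaling causes liver injury.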